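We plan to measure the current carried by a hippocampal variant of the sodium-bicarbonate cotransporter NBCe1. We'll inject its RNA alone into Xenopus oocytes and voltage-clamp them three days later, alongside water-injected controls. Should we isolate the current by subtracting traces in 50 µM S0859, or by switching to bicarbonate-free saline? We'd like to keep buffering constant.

Defining a current by what a drug removes goes wrong if the drug also removes another current, because the difference contains both. In hippocampal cultures that is a real danger. This dose of S0859 can wipe out postsynaptic GABA-A responses within minutes, sparing glutamatergic ones, so changes in GABA-dependent activity don't establish a role for the transporter.

That confusion needs GABA-A receptors, however. Oocytes have no appreciable GABA-A current unless you express the subunits, and you're supplying only transporter RNA.

Use S0859, which lets you leave the buffer unchanged. Run your voltage steps in bicarbonate saline, repeat them once the drug's effect is steady, and subtract, treating the water-injected controls identically.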